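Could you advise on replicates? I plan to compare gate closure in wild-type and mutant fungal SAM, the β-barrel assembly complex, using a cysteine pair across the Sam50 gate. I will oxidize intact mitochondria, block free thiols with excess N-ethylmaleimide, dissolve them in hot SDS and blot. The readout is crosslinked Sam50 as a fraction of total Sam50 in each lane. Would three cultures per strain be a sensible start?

Unequal loading is what most people would query, but your ratio within each lane takes care of it.

Gate measurements can also go wrong when complexes stick together in unnatural orientations. For that, they must leave the membrane while still folded. SAM in mild detergent forms inverted dimers with open gates, and purifications counter this with 200 mM arginine from extraction through affinity elution.

Your complexes remain in the bilayer, all facing the same way, until the chemistry is finished. They then go straight into denaturant, so there is no stage at which those dimers could form.

Three independent cultures per strain is a sensible start, with your buffers unchanged. Process one wild-type and one mutant culture together each day, run nonreducing gels, and treat each culture as one observation.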